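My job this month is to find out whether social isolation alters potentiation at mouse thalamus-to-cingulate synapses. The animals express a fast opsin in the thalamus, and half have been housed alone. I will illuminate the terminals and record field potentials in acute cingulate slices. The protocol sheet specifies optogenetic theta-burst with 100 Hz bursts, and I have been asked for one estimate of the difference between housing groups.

Is there any reason to doubt the choice of protocol? The trouble comes when someone takes a slice recipe into an awake animal and assumes that it will act the same way. Sometimes it does. In the awake mouse's orbitofrontal projection to dorsomedial striatum, though, theta-burst and 5 Hz appear to do next to nothing, while minutes at 60 Hz cause strong depression. That picture is tentative and varies across labs, so anyone making the move should compare protocols in their own animals.

My recordings are in slices, however, at synapses where this form of theta-burst is known to potentiate in slices. I am transferring nothing to a new preparation. I can use the sheet as written, without a screen of alternative trains.

1. I will interleave isolated and group-housed mice across days and have someone conceal their housing labels.
2. Once slices have recovered, I will choose a light level that gives a reliable, submaximal response and keep test pulses at that level.
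3. I will collect 30 minutes of baseline, applying a stability criterion fixed in advance.
4. I will deliver the specified theta-burst and follow responses for another 30 minutes. As usual, some slices from each mouse will get only test pulses so that I can account for rundown.
5. I will convert each minute's responses to 100 × amplitude / mean baseline amplitude and summarize the final ten minutes.
6. For each mouse, I will average slices within each condition and subtract the control change from the theta-burst change.
7. I will report the difference between housing groups with a confidence interval, counting mice as the independent units.

The group-housed mice will show in the ordinary course of the experiment whether induction works in my hands. I can book the rig and begin.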